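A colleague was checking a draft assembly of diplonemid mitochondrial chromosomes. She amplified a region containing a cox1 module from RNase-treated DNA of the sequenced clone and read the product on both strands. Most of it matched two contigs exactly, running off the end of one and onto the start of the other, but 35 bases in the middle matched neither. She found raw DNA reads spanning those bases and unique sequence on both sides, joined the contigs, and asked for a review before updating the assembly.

Substitution editing in diplonemid mitochondria changes the RNA and leaves the DNA as it was. That is why comparisons of cDNA with the genome can mislead. Clustered A-to-I and C-to-U changes halt an aligner before a module ends, and the remainder resembles an undiscovered mini-module. With such data, both adjoining matches should first be continued into their flanks, accepting genomic A against cDNA G and genomic C against cDNA T.

Her template was DNA, with no reverse transcription step, and she compared it with DNA from the same clone. Neither sequence could carry RNA edits. Ordinary matching was therefore the right tool, and collapsing the alphabet would only have discarded information.

The rest of the evidence describes a simple assembly break. The matches end where the contigs end, the amplicon bridges them, and independent reads anchored in unique sequence support the same join, which argues against a PCR chimera. I recommend accepting the joined contig with the 35 bases inserted and recording the supporting reads in the assembly notes.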